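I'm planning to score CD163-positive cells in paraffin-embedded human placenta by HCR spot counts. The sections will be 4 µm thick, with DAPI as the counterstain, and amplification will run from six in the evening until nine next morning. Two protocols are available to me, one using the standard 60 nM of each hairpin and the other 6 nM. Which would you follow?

They differ in how much spare amplifying material stays on the sample through a long incubation. Once real targets are bright enough to detect, the surplus adds little information, yet it has hours in which to generate signal elsewhere.

In your sections, surplus hairpins probably cling to tissue or form chains without an initiator. Any resulting dots would be counted as CD163, making macrophages seem more numerous than they are.

I'd begin with 6 nM and keep your timetable, since cutting the time also weakens true spots. That concentration has worked in placenta and reportedly reduces nonspecific amplification, but the advantage is unquantified, and classification by spots has been shown only in lung. So run adjacent sections at 6, 20 and 60 nM, give each a partner without probes, and adopt the most dilute mix that still picks out the Hofbauer cells in the villous stroma.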